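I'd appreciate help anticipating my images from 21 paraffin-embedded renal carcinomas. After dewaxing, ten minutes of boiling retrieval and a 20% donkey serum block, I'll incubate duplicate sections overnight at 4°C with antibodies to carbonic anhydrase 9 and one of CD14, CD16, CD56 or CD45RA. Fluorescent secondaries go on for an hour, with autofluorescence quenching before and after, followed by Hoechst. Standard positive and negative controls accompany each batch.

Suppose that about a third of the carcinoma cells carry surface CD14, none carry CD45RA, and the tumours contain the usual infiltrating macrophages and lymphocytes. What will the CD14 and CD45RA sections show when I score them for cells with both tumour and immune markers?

Scoring a double-positive cell means assigning two membrane signals to one nucleus. In a section several micrometres thick, a macrophage process pressed against a carbonic anhydrase 9-positive membrane can look like tumour CD14. Standard staining controls cannot reveal this, because both antibodies are binding correctly.

CD45RA will not cancel that error. Most infiltrating T cells lack CD45RA, and the positive lymphocytes are small and round, whereas macrophages spread between tumour cells. False overlap should therefore be greater for CD14. As a rough estimate, it might add several percentage points, and more in macrophage-rich areas. That would undermine a rare population, but it is unlikely to obscure staining around a third of the carcinoma cells.

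The CD14 sections should show many carcinoma cells outlined by both markers, around a third or somewhat more by simple overlap scoring, alongside CD14-only macrophages. The CD45RA sections should show separate lymphocytes among negative carcinoma cells, with occasional false double positives at contacts. Scoring should require matching staining around most of a cell with a tumour nucleus. A macrophage marker such as nuclear PU.1 would resolve crowded areas better than subtracting the CD45RA score.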